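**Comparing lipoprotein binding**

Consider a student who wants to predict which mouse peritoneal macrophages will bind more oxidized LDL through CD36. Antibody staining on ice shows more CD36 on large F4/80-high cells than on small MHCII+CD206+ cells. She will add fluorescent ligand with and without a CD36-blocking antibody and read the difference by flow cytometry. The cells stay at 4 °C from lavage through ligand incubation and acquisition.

Cold CD36 staining can mislead when it is used to predict fatty acid uptake at 37 °C. MHCII-high macrophages gain surface receptor within 20 minutes of warming, and the dimmer subset takes up more, as its CPT1A, mitochondrial potential and Cd36/Pparg transcripts suggest.

This student's cells are never warmed, so antibody and ligand encounter the same surface pool. She should predict more CD36-dependent binding per cell on the F4/80-high population, subtract blocked from unblocked ligand fluorescence, and compare the subsets within each mouse.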